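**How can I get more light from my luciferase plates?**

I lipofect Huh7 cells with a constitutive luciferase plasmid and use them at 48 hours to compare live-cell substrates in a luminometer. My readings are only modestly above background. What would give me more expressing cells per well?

**Best answer:** The standard move is to add more DNA and lipid, but that can drive more cells into apoptosis. Blocking caspases can instead preserve cells and increase the share that express. Give them the pan-caspase inhibitor Q-VD-OPh at 100 µM, add your complexes 20 minutes later, and keep the drug there until you read the plate, even if you change the medium. It is not proven for every line, so check light output and viability against equal DMSO, including detached cells in your counts. Already healthy cultures stand to gain less.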